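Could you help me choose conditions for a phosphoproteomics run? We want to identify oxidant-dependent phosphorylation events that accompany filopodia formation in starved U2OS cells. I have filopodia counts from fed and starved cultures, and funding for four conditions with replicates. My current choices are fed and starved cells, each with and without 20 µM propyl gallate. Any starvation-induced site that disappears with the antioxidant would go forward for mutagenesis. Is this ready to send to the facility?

Validate your blocking condition by imaging first. Propyl gallate at that dose increases filopodia in starved U2OS cells. It probably mimics superoxide dismutase, generating more extracellular H₂O₂, which carries the signal. Your filter could therefore discard the very sites you want.

1. Visualize actin with LifeAct, because overexpressed fascin can inflate counts. Leave out antioxidant antifades, which can dampen the response.
2. Rinse twice, then starve for two hours in glucose-free DMEM containing 20 mM HEPES and 5 mg/mL BSA. Include glucose add-back, since you are also removing serum.
3. Run starvation with and without 60 µg/mL catalase. This is the decisive comparison. Add a heat-inactivated catalase control.
4. Incubate cells in complete medium with and without 0.2 mM H₂O₂ for two hours.
5. Test 20 µM propyl gallate in fed cells, starved cells, and starved cells with catalase, using equal ethanol throughout.
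6. Record number and length separately, since gallate can add filopodia without lengthening them.
7. Take mean counts within each independent experiment and calculate the fraction inhibited: (starved − starved with catalase) / (starved − fed).

If catalase strongly suppresses induction and peroxide reproduces it, submit these four conditions: fed, starved, starved with catalase, and fed with H₂O₂. Prioritize sites that change with starvation, revert with catalase, and change in the same direction with peroxide. A gallate increase that vanishes with catalase gives you further confidence in this design.

Catalase stays outside cells, so your candidates will reflect the extracellular pool. If it fails in the pilot, intracellular oxidants may still matter, and you should postpone the run.

The evidence behind this advice is limited to single doses in one line, so measure the enhancement yourself. Gallate might also yield H₂O₂ by oxidizing in the medium, which would make it equally unsuitable as your blocker.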